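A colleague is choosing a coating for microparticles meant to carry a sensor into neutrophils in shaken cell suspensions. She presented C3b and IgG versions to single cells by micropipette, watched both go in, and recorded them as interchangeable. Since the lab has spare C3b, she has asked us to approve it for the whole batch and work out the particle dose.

A dose based on those observations could leave many sensors outside the cells. Pipette delivery can conceal that bound C3b particles enter less efficiently than IgG particles in suspension, and no general correction is available. Before approving, shake cells with Atto647-oligonucleotide particles at matched, nonsaturating coating densities. Chill, then quench external particles in half of each sample with a complementary quencher strand. Calculate the internalized fraction, (Q/U − r)/(1 − r), where Q/U is the cells' quenched-to-unquenched ratio of background-subtracted mean fluorescence and r is the free particles' ratio. Choose the coating on that basis, then titrate the dose in suspension.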